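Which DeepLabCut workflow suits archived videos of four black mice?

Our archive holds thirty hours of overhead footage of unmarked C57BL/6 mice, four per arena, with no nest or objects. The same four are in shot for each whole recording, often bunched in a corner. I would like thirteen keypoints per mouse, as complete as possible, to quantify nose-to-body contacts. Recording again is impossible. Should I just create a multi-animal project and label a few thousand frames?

Use multi-animal mode only to put colored markers on the video, then get your full poses from a single-animal project. In those corner bunches, multi-animal assembly and tracking lose keypoints and confuse mice, and thousands of labels will probably leave you with similar holes. Once mice are distinguishable, a single-animal network can predict every point for each of them.

1. Train a multi-animal tracker on about six points per mouse. Going down to two can make it fail.
2. Correct its identity swaps, then render two points onto each mouse in that individual's color. Getting around 70–80% of markers right may be sufficient. Use the rendered videos for both training and prediction. With colored tail tags, future recordings can skip these two steps.
3. Make the key change by starting a project with `multianimal=False` and 52 body parts, one for every color and landmark: `cyan_nose`, `magenta_nose` and so forth. Keep each mouse's skeleton separate.
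4. Annotate all four mice per frame by their markers, including lots of bunching.
5. Retrain after each batch of about 200 frames until held-out accuracy plateaus. Budget for several hundred frames initially.
6. Hand-label separate test scenes, both bunched and dispersed. Accept a prediction only if it names the right mouse and part and falls within a distance suited to your contact measure.
7. Compute target match, which is accepted points over ground-truth points, and prediction match, which is accepted points over predictions. Select on target match, since prediction match ignores the holes.
8. Inspect misplacements, part mix-ups and identity errors individually. The first two can become more common, so flag leaps and stretched bodies.

Remove any stretch where a mouse is lifted out, because predictions continue regardless. Frequent hiding, or a preference for gaps over errors, could favor multi-animal mode. The evidence is limited and doesn't cover newer crowd-specific models, so trust your own test scenes.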